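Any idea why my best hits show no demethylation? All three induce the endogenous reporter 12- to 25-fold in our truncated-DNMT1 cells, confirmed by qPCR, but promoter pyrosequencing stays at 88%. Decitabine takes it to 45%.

Your hits most likely reactivate the gene without demethylating it. Truncated DNMT1 can maintain methylation yet leave silencing fragile, possibly because it recruits histone-modifying repressors poorly. The decitabine result shows that your assay can detect methylation loss.

1. EZH2, EED or class I HDAC inhibition alone can give induction this large in such cells. Compare your hits with 1 µM tazemetostat or 300 nM mocetinostat for 72 hours, expecting weaker induction in parental cells. Blot for H3K27me3 and acetylated H3 alongside trichostatin A, then confirm by promoter ChIP. Hits could also act through transcription factors.

2. Less likely, demethylation could be confined to a few cells or to CpGs outside your amplicon, since 25-fold above a silent baseline can be very little expression. Treat for five days, then bisulfite sequence across the transcription start site, sorting expressing cells if possible.

Start with the inhibitor comparison, adding a time course and a one-week washout. Induction within 6 to 24 hours argues against demethylation, but EZH2 or EED inhibition can take days. If expression fades while decitabine's persists, pursue them as methylation-independent reactivators and test for synergy with low-dose decitabine.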